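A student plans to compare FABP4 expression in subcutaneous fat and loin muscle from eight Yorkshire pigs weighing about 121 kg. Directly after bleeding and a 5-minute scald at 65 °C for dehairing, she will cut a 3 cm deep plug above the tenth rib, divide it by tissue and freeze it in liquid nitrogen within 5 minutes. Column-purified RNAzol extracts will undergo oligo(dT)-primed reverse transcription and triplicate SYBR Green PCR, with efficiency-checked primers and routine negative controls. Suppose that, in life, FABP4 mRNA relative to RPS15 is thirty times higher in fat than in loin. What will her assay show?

I'll follow a FABP4 transcript in a backfat cell. At bleeding its oxygen supply stops, and transcription and active decay begin to run down as energy falls. Then the skin meets water at 65 °C, and I wonder whether the message is damaged. Heat diffuses only roughly half a centimetre into tissue in five minutes, so the skin and outermost fat get hot, while deeper fat and loin stay near body temperature. Even in the hot layer, RNA chemically tolerates a few minutes at such temperatures, and the tissue has not been disrupted to mix it with nucleases.

Could the cell change the transcript's abundance while it waits? It has roughly ten to fifteen minutes before freezing. That may start a stress response, but FABP4 and RPS15 are abundant messages that turn over in hours. Even halving the contrast would require half the FABP4 to vanish relative to RPS15, in fat alone, within those minutes. That is implausible, and mild general degradation would largely cancel in the ratio. Liquid nitrogen and then RNAzol hold the transcript as it was.

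My other thought concerns the knife. Skin and backfat on a pig this size are roughly 2 to 2.5 cm thick, so the plug may hold only a short piece of loin. If about 3% of the RNA in that piece came from adhering backfat, the apparent difference would halve. However, fat yields little RNA per gram, so this would take a visible amount of white tissue, which ordinary trimming removes. Fat cells within the muscle are already part of its living value.

I expect her assay to show FABP4 relative to RPS15 about thirty times higher in fat, a normalised difference of about five cycles, with some scatter among pigs. She should trim the boundary cleanly and cut deeper if a particularly fat pig yields too little muscle.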